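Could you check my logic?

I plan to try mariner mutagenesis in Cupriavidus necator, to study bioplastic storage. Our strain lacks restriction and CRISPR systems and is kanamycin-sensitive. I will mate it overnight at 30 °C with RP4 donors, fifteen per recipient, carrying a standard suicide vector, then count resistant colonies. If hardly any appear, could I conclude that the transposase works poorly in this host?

Not from that alone. Most people would suspect destruction of incoming DNA, but your strain lacks the usual defences. What catches my eye is that you test just one, very forceful, condition. A blank result can mean too much drive, because overdoing an early step depletes what later steps need. Subtractive hybridization can give no library when lengthy initial annealing leaves too few single strands for the second round.

Your donors might similarly be depleting the recipients in which transposition must occur, and you would discard a sound enzyme.

In E. coli, vectors without entry exclusion, like yours, let excess donors kill through repeated mating. Expressing RP4 trbK from the delivered DNA protects recipients and recovers more mutants. For Cupriavidus, both need checking. Put trbK inside the transposon with suitable expression signals, and compare vectors at 1:1, 10:1 and 15:1 in triplicate. Count total survivors against a donor-free control, as well as mutants. Turn to transposase expression only once survival is secure.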